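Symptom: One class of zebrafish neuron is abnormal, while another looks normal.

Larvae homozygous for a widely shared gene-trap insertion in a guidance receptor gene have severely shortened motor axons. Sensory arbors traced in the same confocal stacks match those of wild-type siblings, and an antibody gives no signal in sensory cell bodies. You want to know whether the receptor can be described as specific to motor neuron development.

Possible cause: The insertion may leave some working receptor. Traps usually preserve the coding exons, and splicing around the cassette can supply enough protein for one cell type while another fails. Severe motor defects therefore cannot establish complete loss.

Remedy: Obtain a germline deletion that disrupts the coding sequence early. Outcross carriers, intercross heterozygotes, and confirm protein loss by western blot with a validated antibody. Trace both neuron classes in deletion, trap and wild-type larvae at matched stage and background, scoring heterozygotes separately. Assay the trap for correctly spliced transcript and full-length protein.

Revisit the negative stain as well. Use a tagged allele or single-cell sequencing across development, and image entire neurons, since protein in the arbor can be missed at the soma.

Interpretation: Sensory defects that appear only with the deletion suggest that the trap concealed a shared requirement. If the alleles agree for each readout, keep the trap, as some are true nulls. Until you know, write that no sensory defect was detected with this allele.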